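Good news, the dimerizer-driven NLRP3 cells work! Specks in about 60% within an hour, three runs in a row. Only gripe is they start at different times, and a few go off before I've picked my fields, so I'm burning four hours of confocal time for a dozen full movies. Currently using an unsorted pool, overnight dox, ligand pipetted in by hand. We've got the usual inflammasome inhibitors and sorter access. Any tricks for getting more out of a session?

Three in a row is great news! The biggest gain will come from picking fields before the ligand goes in. Save 10 to 20 positions with focus lock, take a baseline, then add an equal volume of warm 2x ligand through tubing taped to the stage. At 40x, with a short stack every two minutes, you should catch hundreds of cells. Use a chambered coverslip and trigger one well at a time to fit three runs into a session.

The spread in onset probably reflects uneven expression. If the construct is fluorescent, sort narrow low, middle and high gates after a brief induction, expand without dox, and keep whichever responds most tightly with the fewest spontaneous specks. Otherwise, screen a dozen clones. Some scatter will remain because nucleation is stochastic, so align movies to speck appearance.

Check a dox-only well too. If the early specks appear there, lower the dox or cut induction to four to six hours.

Unless you're studying death or other downstream events, add 20 to 50 µM VX-765 about 30 minutes beforehand. Specks still form, but pyroptosis is held back, so more movies are usable. I wouldn't rely on MCC950 washout for synchrony, since recovery may be slow and forced clustering may loosen the closed NLRP3 conformation that the drug binds, even if you add it with the dox. If you want to try it, first check in one well that it blocks your ligand-induced specks. If you need faster frames, use fewer positions per well and run more wells.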